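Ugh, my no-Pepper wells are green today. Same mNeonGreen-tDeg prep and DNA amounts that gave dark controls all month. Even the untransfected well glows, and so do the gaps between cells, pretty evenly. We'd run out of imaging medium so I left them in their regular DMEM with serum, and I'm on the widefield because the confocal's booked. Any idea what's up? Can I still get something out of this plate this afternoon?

It's almost certainly the medium. Riboflavin and serum fluoresce green, and widefield collects the out-of-focus glow that the confocal rejects. Your plate should be fine.

- Rinse gently twice and image in warm HBSS with calcium, magnesium, glucose and 20 mM HEPES, without phenol red. DPBS with calcium and magnesium will do for about 30 minutes.
- Try the untransfected well first. If the gaps darken, do the rest, a few wells at a time.
- If the glow stays, check for a plastic bottom, stray room light or display autoscaling. For plastic, subtract the background measured between cells.

Keep exposures identical and compare no-Pepper with untransfected cells, expecting a little more haze than on the confocal. Put them back in DMEM afterward if you want a confocal look tomorrow.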